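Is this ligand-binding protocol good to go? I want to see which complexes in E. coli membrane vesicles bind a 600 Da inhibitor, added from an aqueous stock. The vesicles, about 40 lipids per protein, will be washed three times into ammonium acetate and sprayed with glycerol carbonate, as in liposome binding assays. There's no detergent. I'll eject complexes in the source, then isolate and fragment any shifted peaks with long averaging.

Best answer. The usual objection is that the ligand's solvent could alter charging, but your stock is aqueous.

I'd question the assumption that two assays with the same purpose need the same additive. How hard you must work to expose an analyte probably depends on what it's embedded in, and conditions that suit a sparse preparation needn't keep a crowded one dispersed.

Liposomes can have 1,000 lipids per protein against your 40, so the reason for a strong supercharger may not apply. Meanwhile, native vesicles are prone to aggregation. If the spray fades during fragmentation, you'll have shifted peaks with no identities and undercount the inhibitor's targets.

Let the lipid ratio pick the additive. Start with 5% (v/v) plain glycerol in place of glycerol carbonate, in 500 mM ammonium acetate at about 300 μg/mL protein. Despite its reputation as a contaminant, it gives these vesicles enough charge for ejection and supports long spraying. Retention of your particular inhibitor is unknown. Before screening, run ligand-free and ligand-treated vesicles in this solution at identical settings, checking for a resolved mass shift and signal throughout the fragmentation run.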